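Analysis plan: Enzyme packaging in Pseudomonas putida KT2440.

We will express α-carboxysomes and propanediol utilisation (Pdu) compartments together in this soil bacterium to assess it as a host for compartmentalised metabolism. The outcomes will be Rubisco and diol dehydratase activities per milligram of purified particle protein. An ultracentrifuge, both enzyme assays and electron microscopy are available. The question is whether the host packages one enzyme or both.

Each culture will supply two cell pellets. One will undergo the standard carboxysome isolation, with sonication and a sucrose gradient. The other will undergo the standard Pdu isolation, with B-PER II lysis and differential centrifugation. Neither protocol will be altered, and no lysate will be shared. Both enzymes will be assayed in both products at matched protein, giving four values per culture.

This design follows from the behaviour of Salmonella LT2 making the same compartments. There, either isolation delivers intact particles of similar size containing carboxysome shell proteins, yet only its own enzyme is detectably active. A single isolation can thus pass inspection while missing a packaged enzyme. Whether P. putida behaves likewise is not established, so we will compare the products without assuming where each activity will appear.

For each enzyme, we will report the two values side by side. Activity found mainly in one product will be read as under-reporting by the other isolation. We will judge the host on both products together and will never score an enzyme as unpackaged because the other compartment's isolation missed it.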